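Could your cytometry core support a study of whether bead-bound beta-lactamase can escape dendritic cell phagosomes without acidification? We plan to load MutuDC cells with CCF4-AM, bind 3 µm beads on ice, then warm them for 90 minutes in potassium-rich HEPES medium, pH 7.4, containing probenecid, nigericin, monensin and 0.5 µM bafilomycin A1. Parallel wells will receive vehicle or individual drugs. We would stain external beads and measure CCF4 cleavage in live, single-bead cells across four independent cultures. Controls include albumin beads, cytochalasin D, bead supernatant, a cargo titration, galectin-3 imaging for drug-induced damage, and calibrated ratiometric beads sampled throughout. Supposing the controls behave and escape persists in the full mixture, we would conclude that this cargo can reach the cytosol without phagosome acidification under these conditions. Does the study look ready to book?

Your conclusion depends first on the phagosomes never becoming appreciably acidic. Bafilomycin alone might leave some doubt, since results differ between labs on whether any acidification persists at this dose, but nigericin and monensin in potassium-rich medium should collapse residual proton gradients while the pump is inhibited. Binding on ice holds back uptake until the cells are warmed in the drugs, and calibrated ratiometric beads sampled throughout test the pH directly. An unnoticed early acidic phase therefore seems unlikely.

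The next question is whether cleavage could occur without escape from a phagosome. Free enzyme shed from the beads is covered by the supernatant control, and cytochalasin D tests dependence on uptake. External staining excludes beads that are merely attached, while gating on live, single-bead cells limits the influence of leaky cells and unequal uptake. Albumin beads provide the baseline for enzyme-independent changes in fluorescence, and probenecid helps retain the substrate.

The drugs could also create an escape route, since ionophores can swell compartments and stress membranes. Galectin-3 imaging and the individual drug arms address that possibility. Galectin-3 may miss very small lesions, which would matter if you were claiming that untreated cells use the same route. Your claim is restricted to these conditions, so that limitation does not undermine it.

Neutralization may also protect beta-lactamase from degradation, and a little cytosolic enzyme can cleave a great deal of CCF4. Similar signals in vehicle and treated wells would therefore not necessarily mean similar escape rates. However, the cargo titration shows where the response saturates, and you are asking only whether escape still occurs. Enzyme must probably detach from the bead or be exposed by membrane rupture, so reduced proteolysis might complicate a negative result, but it would not invalidate a positive one.

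I am fairly confident that, if the controls behave, there is little risk of your stated conclusion being misleading. The study looks ready to book, and I would go ahead as planned.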